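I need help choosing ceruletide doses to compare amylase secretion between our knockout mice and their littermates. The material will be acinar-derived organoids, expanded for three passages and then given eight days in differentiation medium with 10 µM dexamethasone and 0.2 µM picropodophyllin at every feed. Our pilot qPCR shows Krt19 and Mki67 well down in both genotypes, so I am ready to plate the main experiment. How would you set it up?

Fix the feeding schedule before choosing doses. Both drugs trigger acinar redifferentiation but impede maturation after day 4, so you risk comparing two enzyme-poor cultures. Krt19 and Mki67 drop even when that happens.

Include both drugs on days 0 and 2 only, then change completely to medium lacking them on days 4 and 6. For each genotype, check day 8 Amylase and Cpa1 against continuously treated wells, since the gain may vary. Then run vehicle and a logarithmic ceruletide series on the withdrawn cultures, expressing release as a fraction of total amylase.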